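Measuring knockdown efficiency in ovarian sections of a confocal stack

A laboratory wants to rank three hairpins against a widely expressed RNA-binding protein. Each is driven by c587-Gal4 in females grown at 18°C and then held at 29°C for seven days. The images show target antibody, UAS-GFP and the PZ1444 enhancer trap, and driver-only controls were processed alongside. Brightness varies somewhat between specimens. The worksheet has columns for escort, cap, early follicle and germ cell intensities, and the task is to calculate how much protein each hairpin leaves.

The most consequential choice is the reference population. Cap cells look convenient because they lie near escort cells and show no GFP. However, a driver can silence a gene beyond its visible reporter pattern, and c587 can lower cap cell protein even when only adults are warmed. If escort and cap signals fall in equal proportion, their ratio stays constant and an effective hairpin appears to do nothing.

Proceed in this order.

1. Outline cap and escort cells using the enhancer trap, their shapes and their positions. Outline early follicle and germ cells anatomically. Do not select regions by GFP.

2. Record mean target intensity in each region and subtract background.

3. Use germ cells, which should escape this knockdown, to correct for specimen brightness. Confirm that they express the target, then divide each somatic value by the value for germ cells of a consistent stage in that germarium.

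4. Divide the mean corrected value for each hairpin by the corresponding control mean, keeping cell types separate. The result estimates the fraction left. Cap cells need their own baseline because they may normally contain less protein.

5. Rank the hairpins and report all three somatic populations. For an efficient hairpin, anticipate a large loss in escort cells, a loss in early follicle cells, and diminished or absent cap cell staining. Regard the terminal filament as probably spared but untested.

6. Examine unshifted females to learn whether depletion precedes warming. Both larval expression and faint adult activity could contribute. Adding Gal80ts limits the former but leaves the latter possible at 29°C.

No standard correction for cap cell loss exists, because the available observations are few and qualitative. Stable proteins and weak hairpins may show none, so compare the three lines directly. Any later phenotype belongs to all the cells found depleted until a separately validated driver or rescue distinguishes among them.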